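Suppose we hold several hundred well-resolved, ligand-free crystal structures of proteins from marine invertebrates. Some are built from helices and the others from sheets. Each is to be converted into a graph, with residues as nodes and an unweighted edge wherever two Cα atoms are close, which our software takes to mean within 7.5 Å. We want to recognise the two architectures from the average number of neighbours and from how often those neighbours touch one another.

An edge records only that a distance fell below a threshold, so begin with the distances that folding produces.

Successive Cα atoms are about 3.8 Å apart in either architecture. A helix brings residues two and three positions apart to between roughly 5 and 5.5 Å. A strand stretches second neighbours to about 6.5–7 Å, while partners on adjacent strands lie near 5 Å.

A triangle needs all three sides below the threshold, which suggests three regimes. At 7.5 Å, both architectures supply many triangles, and their averages overlap. Near 5.5 Å, helical turns supply them, but sheets resemble open grids with few diagonals. At 5.0 Å, the helical edges vanish too, leaving two or three neighbours per residue and almost no clustering, and the order of the classes reverses. This geometric account is likely rather than proven, so locate the window in your own data.

1. Reserve whole protein families for testing. Keep hundreds of structures in the analysis, because a few dozen can conceal overlap.
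2. Generate graphs at thresholds from 5.0 to 8.5 Å, spaced by 0.1 Å between 5 and 6 Å. Retain backbone edges, which form sides of the helical triangles.
3. Each of E edges has two ends, shared among N residues, so calculate mean degree as k = 2E/N.
4. A residue with d neighbours has d(d−1)/2 neighbour pairs. If t pairs are joined, its clustering is 2t/[d(d−1)], conventionally zero when d is below two. Average over residues to obtain C.
5. At every threshold, fit the probability of being all-α as p = 1/[1 + exp(−(a + bk + cC))], with coefficients a, b and c.
6. Select the threshold from the training structures alone, then evaluate each class in the reserved families.
7. State the span of thresholds that succeeds, and confine any claim of overlap to those examined.

Proteins containing both helices and sheets overlap both groups, so this argument supports only the two-way distinction.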